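At a glance, a high score in a viral entry screen suggests that a cell line admits the test particle unusually well. Scores are often divided by entry through a control envelope, VSV-G, however, and some lines resist that envelope, probably through a block peculiar to it. A tenfold weaker control makes ordinary entry look tenfold better. Wherever a reference varies between groups for its own reasons, dividing by it invents differences.

**Exercise**

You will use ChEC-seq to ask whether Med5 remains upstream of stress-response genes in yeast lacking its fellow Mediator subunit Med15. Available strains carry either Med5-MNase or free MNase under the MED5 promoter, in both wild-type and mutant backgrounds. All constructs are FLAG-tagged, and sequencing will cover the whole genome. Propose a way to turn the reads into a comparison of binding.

**Solution**

The tempting reference, genotype-matched free MNase, has its own reasons to vary between groups. Just as VSV-G depends on each line's entry routes, this enzyme depends on each strain's transcription and chromatin. A Mediator mutation can change its expression and cleavage in ways that depth scaling leaves behind. A k-fold rise in the control alone subtracts log2(k) from enrichment, falsely suggesting that Med5 has departed.

Begin with an anti-FLAG blot of all four strains and an overlay of the scaled free-MNase tracks. If either shows a genotype effect, find the reference within each library. Transcription end sites suit, being accessible regions where Mediator is not expected. For every gene, take log2 of the signal in the 500 bp upstream of the start over that in the 500 bp centred on the end. Compare mutant with wild type across the gene set. Report free MNase's own scores next to these as a negative control, neither subtracted nor used as a divisor.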